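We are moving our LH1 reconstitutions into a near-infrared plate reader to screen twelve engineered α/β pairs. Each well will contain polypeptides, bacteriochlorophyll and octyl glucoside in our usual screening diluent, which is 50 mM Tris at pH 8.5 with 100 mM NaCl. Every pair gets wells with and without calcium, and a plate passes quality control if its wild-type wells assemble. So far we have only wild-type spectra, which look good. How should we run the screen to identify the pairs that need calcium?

A quick screen in that diluent could label pairs as calcium-requiring when calcium merely helps them. Weak engineered pairs can lose all detectable calcium-free assembly at an ionic strength of only about 0.06 M. Your plates would still pass, because wild type tolerates much more salt. Run the screen near 0.02 M instead.

1. Calculate I = ½Σcz² for each well, where c is each ion's molar concentration and z is its charge. Include chelators and salts from protein stocks. Your diluent gives about 0.115 M. Classic 50 mM phosphate at pH 7.5 is no remedy, since it gives about 0.12 M and precipitates calcium.

2. Replace the diluent with 435 mg Tris base plus 221 mg Tris hydrochloride per 100 mL, which gives about 0.015 M. Leave out NaCl and avoid back-titration.

3. Mix each α with its matching β in 0.9% octyl glucoside, then add pigment. Dilute to 0.75% and on to about 0.64%, scanning to locate the strongest B820 subunit signal.

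4. Dispense each mixture into wells with no supplement, with 5 mM CaCl₂, or with 15 mM NaCl, keeping volumes and detergent equal. Both supplements add 0.015 M.

5. Include further wells with rising NaCl, with and without calcium. The salt effect has been little studied, and each pair may have its own tolerance.

6. Read B820, cool the plate to 4 °C, and read LH1 while it is cold. Score both against free pigment. Log peak wavelength separately, because yield can rise without a shift.

Where a pair assembles without calcium, list the fold change that calcium gives, if any, beside the ionic strength. Label the other pairs "no calcium-free assembly detected under these conditions." For poor assemblers, it is also worth trying the carotenoid of the species that supplied the engineered segment.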